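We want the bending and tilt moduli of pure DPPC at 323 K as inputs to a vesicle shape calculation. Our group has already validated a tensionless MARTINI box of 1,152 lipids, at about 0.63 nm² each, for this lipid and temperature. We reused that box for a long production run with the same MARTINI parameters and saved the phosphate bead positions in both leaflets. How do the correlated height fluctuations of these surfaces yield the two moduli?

First confirm that the box was validated for the model used in production. Leaflets move together only below a decoupling wavevector, qd, so a box can become too small when a change of model lowers it. Moving DPPC from MARTINI to CHARMM36 takes qd from about 1.1 to 0.82 nm⁻¹ and nearly doubles the lipids required. Here the force field, composition and temperature are unchanged, so we keep the box and proceed normally.

Write the leaflet heights, measured from their means, as h₊ = m + d and h₋ = m − d. Here m is their shared undulation and d is half the thickness fluctuation. Fourier transform each surface, dividing the integral by the box area L². Their cross-spectrum is

C(q) = Re⟨h₊(q)h₋(q)*⟩ = ⟨|m(q)|²⟩ − ⟨|d(q)|²⟩.

Shared motion dominates at long wavelengths. At zero tension, it arises from bending, with modulus κ, and lipid tilt, with modulus κθ. Equipartition gives these contributions variances of kT/(L²κq⁴) and kT/(L²κθq²), which add.

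At shorter wavelengths, the leaflets lose their correlation. Representing this to leading order by a factor of 1 − (q/qd)⁴ and rearranging gives

L²q⁴C(q)/kT = (1/κ + q²/κθ)[1 − (q/qd)⁴].

Periodic boundaries permit only q = (2π/L)√(i² + j²), with integer i and j. For N lipids of area a, L = √(Na/2), or about 19 nm here. The window q < 0.9qd ends near 0.99 nm⁻¹ and contains 0.33, 0.47, 0.66, 0.74 and 0.93 nm⁻¹. Five magnitudes are enough for three parameters.

We therefore average C(q) over the equilibrated frames, fit κ, κθ and qd together, and update the window with the fitted qd. We estimate errors by comparing wavevectors of equal magnitude and varying the fitted range. The existing trajectory supplies the MARTINI moduli without any rebuilding.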